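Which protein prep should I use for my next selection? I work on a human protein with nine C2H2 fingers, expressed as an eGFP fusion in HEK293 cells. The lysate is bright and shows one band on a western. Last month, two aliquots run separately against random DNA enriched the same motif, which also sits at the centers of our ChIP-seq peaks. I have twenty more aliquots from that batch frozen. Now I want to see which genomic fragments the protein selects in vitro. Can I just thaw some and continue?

Yes, use your lysate. Source is a concern when you do not yet know whether a zinc-finger preparation will give a motif. In that position you would start with wheat germ extract, which works about half the time, whereas human lysate works perhaps a third as often, even with good fluorescence and a clean band.

Your batch has already enriched a motif twice, and ChIP-seq supports it independently. That is the evidence that matters. Source mainly determines whether you get a motif, and preferences generally agree when different sources work, so remaking this protein would gain you little.

1. Prepare adapter-ligated genomic fragments and save some unselected library for sequencing.
2. Thaw an aliquot on ice for each cycle, and use the amount that worked before. Include a GFP-only control.
3. Load anti-GFP antibody onto protein G magnetic beads, using 1 µL of slurry per selection.
4. Block the beads and plates with BSA for 15 minutes, then wash.
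5. Capture the fusion for one hour at room temperature and wash away the lysate.
6. Add the library for one hour in a mild buffer containing zinc and about 140 mM KCl at pH 7. Wash extensively.
7. Amplify the retained DNA. Run one extra PCR cycle with fresh primers and nucleotides, then treat with mung bean nuclease to limit single-stranded artifacts.
8. Repeat the selection for as many cycles as you used previously, carrying a replicate in parallel.
9. Sequence the pools, map the reads, and identify regions enriched over both the input and the GFP control.

Finally, check that the replicates agree and that your established motif is concentrated in the selected fragments. If a second reproducible motif turns up, examine it before discarding it, because different subsets of the nine fingers can recognize different sequences.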